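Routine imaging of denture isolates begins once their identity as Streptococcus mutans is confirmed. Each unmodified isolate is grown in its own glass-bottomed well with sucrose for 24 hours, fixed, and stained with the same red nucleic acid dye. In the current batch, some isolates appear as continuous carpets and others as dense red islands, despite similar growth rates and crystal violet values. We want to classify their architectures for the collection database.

These images arise in two stages. The bacteria first attach, divide and produce glucan, which together determine the structure. Dye is then added to the fixed material, and the microscope records its position one optical slice at a time.

Trouble can enter at the first stage when isolates express fluorescent proteins. On the limited evidence available, an mCherry construct can induce clumping in one isolate but not in another, which is why reporter work starts by imaging each isolate with each construct. Our denture isolates carry no construct and encounter the dye only after growth has stopped. Classify them directly by the normal procedure.

1. **Start all wells at the same cell density in one batch of medium.** Differences in inoculum or sucrose could otherwise be mistaken for differences between isolates.

2. **Prepare at least three independent cultures of each isolate.** A database entry should describe behavior that recurs.

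3. **Rinse, fix and stain every well identically, pipetting against the wall.** Rough washing can tear a carpet and leave apparent islands.

4. **Record full-depth stacks at no fewer than five preset coordinates.** Choosing fields by eye favors striking clusters. Avoid saturation, which inflates their apparent size.

5. **Apply one segmentation rule to obtain coverage, aggregate size, thickness and volume per area.** Review orthogonal slices too, since an overhead projection can conceal height differences and fading signal.

6. **Average the fields within each culture before comparing isolates.** Fields from one well are not independent replicates.

7. **Enter each isolate as lawn-forming, aggregating or intermediate, with its growth conditions.** Architecture may differ on another surface or in another medium.

Accept reproducible islands as a property of the isolate under these conditions. Similar growth and biomass values are no reason to doubt them, because equal quantities of biofilm can take very different shapes.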